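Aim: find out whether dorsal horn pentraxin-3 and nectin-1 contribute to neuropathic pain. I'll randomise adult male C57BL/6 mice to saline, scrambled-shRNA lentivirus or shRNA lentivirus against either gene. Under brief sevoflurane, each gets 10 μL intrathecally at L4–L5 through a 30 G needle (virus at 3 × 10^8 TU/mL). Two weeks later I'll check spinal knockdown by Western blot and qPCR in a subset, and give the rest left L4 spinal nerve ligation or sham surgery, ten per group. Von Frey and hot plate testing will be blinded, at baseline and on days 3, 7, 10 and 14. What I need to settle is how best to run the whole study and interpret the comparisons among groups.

Your interpretation depends partly on where the virus acts. Ten microlitres is appreciable relative to mouse spinal fluid volume, so some could reach the brain. To explain the behaviour, though, it would have to silence these genes substantially within pain circuits. About 3 × 10^6 units of non-replicating lentivirus, diluted along the way and penetrating tissue poorly, are unlikely to do that. Slow injection is a sufficient precaution.

The lumbar dorsal root ganglia are more plausibly exposed. Collect them alongside the cord in your knockdown subset, since substantial silencing there would broaden the attribution to include sensory neurons.

I would run the study as planned, with sham and ligation arms for each treatment. Confirm knockdown in lumbar dorsal horn at two weeks and again at the end, and take baselines after virus delivery but before surgery, checking motor function too. Saline versus scrambled shows vector effects, and ligation versus sham establishes hypersensitivity. Your key comparison is each targeting shRNA versus scrambled after ligation, assessed against the same contrast in shams. Give von Frey most weight, because the hot plate is less sensitive to unilateral injury. Reduced hypersensitivity with confirmed knockdown and unchanged sham responses supports a spinal contribution of that gene to the development of neuropathic pain.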